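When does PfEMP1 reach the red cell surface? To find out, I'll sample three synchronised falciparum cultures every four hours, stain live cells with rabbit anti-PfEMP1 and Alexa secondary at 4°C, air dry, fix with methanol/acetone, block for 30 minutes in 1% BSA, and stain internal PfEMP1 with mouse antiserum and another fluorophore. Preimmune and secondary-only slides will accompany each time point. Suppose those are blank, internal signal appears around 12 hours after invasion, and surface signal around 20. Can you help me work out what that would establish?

The rabbit signal reports epitopes accessible on living cells. At 4°C, intact red cells exclude antibody and trafficking is essentially halted. Because both rabbit antibody and its secondary are applied before fixation, later permeabilisation cannot create a surface signal from internal protein. The mouse signal reports accessible PfEMP1 anywhere in the fixed cell.

If no PfEMP1 reached the surface, a false signal could come from damaged cells admitting antibody. This would have to affect many infected cells from 20 hours onwards, whereas cells at that stage are generally robust, and leakage would tend to label internal structures instead of the rim. Blank controls also argue against nonspecific uptake and autofluorescence. Cross-reaction of the anti-mouse secondary with bound rabbit antibody cannot explain the 12-hour signal, since no rabbit staining is present then.

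The more relevant limit is sensitivity. Two different antisera have different detection thresholds, so a little surface protein could precede visible staining. This could shift the apparent onset, but the order and timing fit the known synthesis of PfEMP1 in rings and its export through Maurer's clefts before cytoadherence begins.

The result would therefore establish that PfEMP1 is detectable inside infected cells by about 12 hours and becomes detectably exposed between about 16 and 20 hours after invasion, subject to the width of the synchronisation window. It supports an intracellular period before surface display. The roughly eight-hour gap is a difference between detection onsets in the population, not a measured transit time for individual molecules, and it applies to the variants these antisera recognise.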